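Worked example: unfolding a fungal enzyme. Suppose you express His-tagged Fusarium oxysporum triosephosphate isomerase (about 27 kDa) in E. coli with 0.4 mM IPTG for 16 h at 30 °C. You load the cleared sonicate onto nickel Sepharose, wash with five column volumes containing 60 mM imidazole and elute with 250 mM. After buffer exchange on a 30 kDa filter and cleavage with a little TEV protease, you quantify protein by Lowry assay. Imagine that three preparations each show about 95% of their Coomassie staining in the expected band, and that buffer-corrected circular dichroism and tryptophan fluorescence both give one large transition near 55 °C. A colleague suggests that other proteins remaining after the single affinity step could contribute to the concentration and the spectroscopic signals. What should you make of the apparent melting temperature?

You should accept about 55 °C as the fungal enzyme's apparent melting temperature under these conditions. Contaminants make up only about 5% of the stained protein, probably divided among several species, including the TEV protease. Circular dichroism scales roughly with protein mass, so they could tilt a baseline but could not generate one large transition. A tryptophan-rich impurity might count for more in fluorescence, yet both methods give the same midpoint in three preparations. An error of around 5% in the Lowry concentration would rescale the molar ellipticity without moving that midpoint. Report the value together with the buffer, protein concentration and heating rate.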